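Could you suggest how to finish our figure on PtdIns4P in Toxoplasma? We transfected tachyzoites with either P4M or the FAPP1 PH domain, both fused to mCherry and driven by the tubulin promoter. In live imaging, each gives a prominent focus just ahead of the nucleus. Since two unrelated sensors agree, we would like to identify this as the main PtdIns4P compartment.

Abundant, tight-binding PtdIns4P sensors can generate the compartment they light up. Both of yours can make small vesicles carrying dense granule cargo pile up near the Golgi, probably by tying up lipid needed for granule maturation. Their agreement could therefore reflect a shared artefact, even in parasites that grow well.

The deciding experiment is to stain GRA3 in both transfections and in parasites with no sensor. Using that channel alone, classify granules as dispersed, clustered or absent in at least 50 vacuoles per condition in each of three replicates. Clusters should be rare without a sensor, so a clear excess means you induced them. Keep recording FAPP1 itself live, because fixation disperses its signal.

Then rebuild the figure around a weaker binder, GOLPH3. Sort cells by total fluorescence and retain the range with normal GRA3 staining, since even GOLPH3 can cause clusters when very abundant. Add TgSORTLR staining to locate the trans-Golgi. Expect a stack beside the nucleus and fine apical puncta, and report these without ranking their sizes.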